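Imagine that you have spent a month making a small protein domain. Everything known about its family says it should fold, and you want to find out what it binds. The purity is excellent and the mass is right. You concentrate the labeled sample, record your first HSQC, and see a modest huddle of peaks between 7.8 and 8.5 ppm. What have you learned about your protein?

Two quite different samples produce that picture. In one, the chain is disordered. In the other, folded molecules have gathered into particles so sluggish that their cores vanish from the spectrum, and you see just the dangling parts. Assume the first, and you may throw away good protein.

So count. You are owed one peak per residue, except for prolines and the first residue. Then comes the crucial experiment: go down to about twenty micromolar and work up to about ten millimolar CHAPS, leaving pH and temperature alone. Acquire for much longer, look near the noise, and recount at every stage. Stop at the mildest condition that restores most peaks. Widely spread signals argue for folding, while a full, sharp huddle argues for disorder. The recipe rests on little evidence, so measure particle size as well.

Now, that detergent could also obstruct binding. Leave it out, put the label on the partner, and add your unlabeled domain in slight excess. Disappearing peaks matter as much as moving ones. Check specificity with a nonbinding domain, and ask whether including your domain in a construct improves affinity.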